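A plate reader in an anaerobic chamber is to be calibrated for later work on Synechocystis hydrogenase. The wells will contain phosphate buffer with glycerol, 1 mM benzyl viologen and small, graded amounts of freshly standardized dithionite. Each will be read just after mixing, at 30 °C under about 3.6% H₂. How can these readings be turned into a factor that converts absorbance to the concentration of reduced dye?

Plot blank-corrected absorbance against reduced dye concentration, using the same well volume as in the later assays. The slope gives the factor, for the following reason.

Each dithionite supplies two electrons, and each benzyl viologen takes one to become colored. With excess dye and no oxygen, a dithionite concentration d therefore yields a reduced dye concentration c of about 2d. The Beer–Lambert law gives A = εlc, where ε is the absorption coefficient and l is the path length. A fixed volume fixes l, so A = kc over the linear range, and c = A/k.

When cleared Synechocystis extract supplies the electrons from hydrogen, c instead reflects enzymatic reduction minus reoxidation. Under this atmosphere, that net gain ends in about half an hour, which is the reason for anoxic desalting followed by 2.5 mM reduced glutathione. These wells, however, contain no extract. Their color comes from a rapid chemical reaction, so there is no turnover to sustain. Prepare the standards as planned, fit the linear region and use 1/k as the conversion factor.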